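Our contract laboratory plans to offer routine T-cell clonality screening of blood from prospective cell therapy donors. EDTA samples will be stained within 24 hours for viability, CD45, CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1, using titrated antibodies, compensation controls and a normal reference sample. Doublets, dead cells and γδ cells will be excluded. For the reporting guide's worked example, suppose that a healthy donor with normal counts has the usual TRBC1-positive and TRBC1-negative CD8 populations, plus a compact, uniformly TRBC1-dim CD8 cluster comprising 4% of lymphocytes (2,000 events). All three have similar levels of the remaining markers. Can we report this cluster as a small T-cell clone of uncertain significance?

With 2,000 events, we can dismiss counting noise. Fresh samples and our exclusions deal with dying cells, doublets and γδ cells. Spillover or antibody shortage is also unlikely to create a separate cluster when neighbouring CD8 cells carry similar levels of everything else. Small CD8 clones are common in healthy people, and uniform dim TRBC1 staining is often read as restriction, so a clone is a reasonable candidate.

But what would make these cells dim? Surface CD3 travels with the receptor, so reduced receptor expression should lower both signals. Here CD3 is unchanged. That points towards a normal number of receptors binding the TRBC1 antibody differently, either weakened binding to TRBC1 or weak recognition of TRBC2-bearing receptors. One clone's unusual receptor could do that. So could a feature shared by many unrelated cells, such as a particular Vβ segment influencing the epitope. We are inferring that mechanism, but a Vβ family can account for several percent of T cells, and would look compact too. A reference sample from another person cannot exclude a donor-specific effect.

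This matters because the usual TRBC1 argument starts with a population defined independently, perhaps by low CD5 or CD7, and then shows that it lacks the expected positive and negative mixture. We have no such population here. We drew the gate on TRBC1 itself, so uniformity within it cannot independently establish restriction. Adding TRBC2 would clarify which constant region the cells use, but a group selected by TRBC1 staining could share that region and still be polyclonal.

There is thus a real risk of labelling a healthy donor as clonal, and perhaps deferring them, because of an antibody-binding effect. Our worked example should report a TRBC1-dim CD8 population of indeterminate clonality, reserving the term clone for cases where receptor sequencing of the sorted cluster shows a dominant rearrangement.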